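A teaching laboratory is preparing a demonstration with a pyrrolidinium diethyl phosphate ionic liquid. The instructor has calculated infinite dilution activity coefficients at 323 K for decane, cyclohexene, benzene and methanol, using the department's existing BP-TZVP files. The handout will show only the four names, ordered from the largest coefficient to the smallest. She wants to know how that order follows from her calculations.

The coefficient measures the cost of moving a solute from its own liquid into the solvent. With μ* denoting the chemical potential without its ideal mixing term,

ln γ∞ = (μ*solvent − μ*pure)/RT.

COSMO-RS approximates this cost, adding a shared bias b and a solute-specific error e:

ln γ∞(predicted) = ln γ∞(true) + b + e.

These errors matter when absolute values are needed. In diethyl phosphate liquids they can reach tenfold, so one would then choose the level by family, starting with BP-SVP-AM1 for hydrocarbons and BP-TZVPD-FINE for alcohols, ketones and ethers.

The handout, however, shows only an order. Subtracting the expressions for two solutes gives

Δln γ∞(predicted) = Δln γ∞(true) + Δe.

The shared bias cancels. For solutes this diverse, the true gaps are generally too wide for Δe to reverse, so the level matters little.

The instructor should therefore keep her BP-TZVP results, sort them in descending order and print the names. Experience differs between laboratories, so a glance at measured values for a related liquid is a sensible check.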